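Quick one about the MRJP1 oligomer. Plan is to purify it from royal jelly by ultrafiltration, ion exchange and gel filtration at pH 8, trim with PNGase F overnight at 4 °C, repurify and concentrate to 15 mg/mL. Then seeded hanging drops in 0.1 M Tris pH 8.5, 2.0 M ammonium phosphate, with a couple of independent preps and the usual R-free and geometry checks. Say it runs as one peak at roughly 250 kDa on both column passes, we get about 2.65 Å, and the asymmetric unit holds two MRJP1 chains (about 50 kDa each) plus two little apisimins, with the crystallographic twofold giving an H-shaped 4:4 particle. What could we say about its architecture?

The thing to notice is that only half of your H is in the asymmetric unit. The other half comes from a crystallographic twofold, and symmetry mates can be mere packing neighbours, especially in 2 M salt. So is the solution particle 2:2 or 4:4?

Your gel filtration answers that well enough. Two MRJP1 chains at about 50 kDa and two apisimins at about 5.5 kDa come to roughly 110 kDa, while the 4:4 particle comes to roughly 220 kDa. You see a single peak near 250 kDa, both before and after glycan trimming, at nearly the crystallisation pH and without the precipitant. An open H should run a little large against globular standards, so that is a good match. A 2:2 particle would have to run at more than twice its mass. It is also entirely routine for an oligomer's own twofold to coincide with a crystal axis, so I'd take the 4:4 assembly as the one you purified.

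Assuming the refinement checks are sound, you can describe the oligomer as an H-shaped hetero-octamer of four MRJP1 and four apisimin chains, built from two identical 2:2 halves related by a twofold axis. It is effectively a dimer of heterotetramers, with two crystallographically independent copies of each protein that you can superimpose to see how alike they are.

At 2.65 Å you should be able to trace both folds, place most ordered side chains and identify the contacts within and between the halves, including whether apisimin bridges the MRJP1 subunits. Report the buried area and main residues for each interface, keeping individual hydrogen bonds and waters more tentative. I'd present it as the architecture of the glycan-trimmed oligomer at mildly alkaline pH, supported by its size in solution.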